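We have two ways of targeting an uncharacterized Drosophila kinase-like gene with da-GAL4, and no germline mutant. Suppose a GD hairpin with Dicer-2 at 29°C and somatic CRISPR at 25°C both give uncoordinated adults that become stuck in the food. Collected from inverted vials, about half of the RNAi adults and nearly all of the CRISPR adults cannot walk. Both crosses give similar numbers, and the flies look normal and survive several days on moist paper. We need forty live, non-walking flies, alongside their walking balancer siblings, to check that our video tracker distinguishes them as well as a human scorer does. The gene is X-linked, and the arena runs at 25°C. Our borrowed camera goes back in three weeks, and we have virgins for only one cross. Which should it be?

What you need is forty living flies that cannot walk, in time to film them. Both crosses give similar numbers of adults, but nearly all the CRISPR flies qualify, against about half of the RNAi flies. That makes CRISPR the obvious choice, with roughly twice the usable yield.

If that choice left you without a finished comparison, what would have happened? Mosaic editing or an off-target cut could mislead you about the gene's function, but the tracker only has to agree with a person about whether a fly walks. The cause of the defect is irrelevant, so the missing germline mutant does not matter either. X-linkage could make males more severely affected, since they have only one copy to disrupt, but with nearly all adults affected there is little room for a troublesome sex difference.

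Timing is not a strong objection. Development takes about ten days at 25°C, leaving more than a week for collection and recording. Rearing at 29°C would save only a day or two, and those RNAi flies would then move to a cooler arena, where knockdown might weaken. The CRISPR flies would stay at the temperature at which you saw their phenotype.

The likeliest failure would be losing the most affected adults in the food, or finding them dead before filming. Yet you have already recovered them from inverted vials and kept them alive for several days on moist paper, so that problem has a working solution. Their normal appearance also makes it unlikely that the tracker will separate them by some gross deformity instead of movement.

Set up the somatic CRISPR cross now at 25°C, in the same direction as before. Invert the vials before eclosion and collect daily onto moist paper, filming each batch with its balancer siblings within a day or so. I am very confident this is the better cross, and I expect you to finish comfortably before the camera goes back.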